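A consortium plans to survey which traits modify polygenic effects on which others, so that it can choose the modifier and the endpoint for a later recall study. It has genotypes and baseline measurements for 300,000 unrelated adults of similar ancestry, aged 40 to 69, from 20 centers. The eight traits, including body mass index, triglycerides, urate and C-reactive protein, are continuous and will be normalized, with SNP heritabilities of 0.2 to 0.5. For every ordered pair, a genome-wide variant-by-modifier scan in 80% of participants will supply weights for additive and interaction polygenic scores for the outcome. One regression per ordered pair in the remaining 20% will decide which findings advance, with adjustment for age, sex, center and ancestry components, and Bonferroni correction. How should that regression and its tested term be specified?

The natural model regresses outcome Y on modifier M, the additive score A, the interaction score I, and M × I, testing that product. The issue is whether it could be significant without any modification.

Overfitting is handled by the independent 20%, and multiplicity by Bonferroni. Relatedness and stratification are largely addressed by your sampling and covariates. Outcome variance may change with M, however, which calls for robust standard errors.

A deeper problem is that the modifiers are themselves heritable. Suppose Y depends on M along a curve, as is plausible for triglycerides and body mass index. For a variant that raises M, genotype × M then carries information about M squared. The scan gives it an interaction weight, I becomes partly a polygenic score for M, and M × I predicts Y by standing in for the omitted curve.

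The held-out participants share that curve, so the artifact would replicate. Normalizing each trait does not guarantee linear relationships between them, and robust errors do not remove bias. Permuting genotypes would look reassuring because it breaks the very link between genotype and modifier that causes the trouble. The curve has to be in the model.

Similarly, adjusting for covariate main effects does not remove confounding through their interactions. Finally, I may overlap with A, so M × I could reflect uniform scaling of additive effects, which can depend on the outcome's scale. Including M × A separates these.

Does any of this tell you which trait is the modifier? If Y actually modifies genetic effects on M, then M includes a term g × Y for some genetic value g. The scan can load those variants into I, so M × I includes roughly g² × Y. Since g² is never negative, this tracks Y by construction. None of the adjustments above is designed to remove it, and your recall study could end up with modifier and endpoint exchanged.

The modifiers' heritability offers a way out. From the 80%, build an additive polygenic score P for M, which uses only genotypes and so omits the g × Y term.

In the 20%, fit Y on A, I, a spline of measured M, the covariates and P × I. Test only P × I, with robust errors, at 0.05 ÷ 56, or about 0.00089, and repeat with the traits swapped. Advance a direction when it passes and its adequately powered reverse does not. If both pass, modification may be mutual.

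I trust the algebra more than the substitute's sensitivity, since P captures only part of M. Check calibration and power with simulated one-way interactions before interpreting a negative.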